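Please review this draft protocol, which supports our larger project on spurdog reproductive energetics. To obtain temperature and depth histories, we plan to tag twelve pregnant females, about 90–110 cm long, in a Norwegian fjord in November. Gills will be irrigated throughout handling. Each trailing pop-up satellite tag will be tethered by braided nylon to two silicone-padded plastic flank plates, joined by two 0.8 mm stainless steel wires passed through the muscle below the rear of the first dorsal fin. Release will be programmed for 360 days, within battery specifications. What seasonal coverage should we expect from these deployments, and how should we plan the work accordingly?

A November deployment programmed for 360 days could span all four seasons, provided the tag both runs and stays attached. The battery is within specification, and gill irrigation addresses the main handling hazard. Satellite transmission may leave gaps in the record, but should not selectively remove whole seasons. Coverage therefore depends mainly on the attachment.

A spurdog of 90–110 cm is a small carrier for a buoyant, trailing tag. At an assumed tailbeat rate of 0.5–1 per second, the harness experiences roughly 15–30 million load cycles in a year. Silicone padding spreads pressure on the skin, but rearward drag still reaches the muscle through two 0.8 mm wires, which can gradually cut through tissue. Any loosening increases flexing and fatigue, while stainless steel is vulnerable to crevice corrosion in oxygen-poor seawater beneath the plates. The nylon can also chafe. A second wire offers limited insurance, because it suffers the same wear and inherits the full load when the first fails.

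These processes accumulate, so losses will disproportionately remove the later seasons. Detachment after six months ends a record in May, and after nine months in August. The actual retention time cannot be calculated from the protocol, but if half the tags were shed by nine months, at most six females would represent autumn. Tagging all twelve in November makes the gaps coincide. Since gestation lasts nearly two years and metabolism depends on temperature, extrapolating from winter and spring could bias the reproductive energy budget.

The deployments should therefore be expected to give good winter coverage, probably useful spring coverage, and a dwindling sample through summer and autumn, with a substantial risk of few complete years. The core analysis should be planned around winter and spring, keeping the 360-day setting to collect whatever follows and enabling premature-release detection so that shed tags report promptly. An annual energy budget should await a complementary deployment in late spring.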